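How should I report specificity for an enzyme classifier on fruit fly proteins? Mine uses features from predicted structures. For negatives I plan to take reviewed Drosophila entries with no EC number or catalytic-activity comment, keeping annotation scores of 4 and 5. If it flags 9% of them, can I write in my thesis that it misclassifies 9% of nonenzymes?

That sentence claims more than your labels support. You selected for missing annotations, and the annotation score describes a record's completeness without certifying inactivity.

Among well-annotated microbial Swiss-Prot proteins selected like yours, only about 60% have support for a noncatalytic role. Around a twentieth have explicit catalytic annotations in current records, a tenth have suggestive ones, and the remainder are uncertain. An embedding classifier gives the explicitly catalytic group its highest mean enzyme probability and the supported nonenzymes its lowest. The pattern isn't established for flies or structure-based models, so check your own set as follows.

1. Put the predictions out of sight so they cannot influence your judgement.
2. For every held-out negative, download the current name, family, EC and reaction annotations, catalytic Gene Ontology terms and caution statements.
3. Write ordered rules that screen for inhibitors, pseudoenzymes and noncatalytic subunits. A protease inhibitor shouldn't become an enzyme because its name contains "protease".
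4. Assign "enzyme" where catalysis is explicitly annotated, and "likely enzyme" where a name, family or tentative annotation strongly suggests it. Assign "nonenzyme" where a noncatalytic role is supported with no catalytic evidence, and "uncertain" where evidence is insufficient or conflicting.
5. Bring back the predictions and list each grade's size and mean probability.
6. Divide flagged negatives by all negatives. Repeat with both enzyme grades removed from the numerator and denominator.

A material drop in step 6 means your rate depends on doubtful labels. Don't present the lower number as corrected, since the grades come from annotations and uncertain proteins remain in it. Don't subtract the microbial proportions either, as the two enzyme grades together would exceed your whole 9%.

In the thesis, write that 9% of proteins lacking enzyme annotation were called enzymes, and follow that sentence with your results by grade.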